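**Background.** A poor guanidine yield invites the verdict that the starting material never reacted. But when tetramethylpiperidine is the base, it consumes some of the reactive intermediate intended for the secondary amine. Switching to a non-competing base improves the yield.

Similarly, fixing several enzymes to yeast fat droplets can give less product than fixing only the best, probably because surface runs short. In each case, something added to help draws on another component's supply.

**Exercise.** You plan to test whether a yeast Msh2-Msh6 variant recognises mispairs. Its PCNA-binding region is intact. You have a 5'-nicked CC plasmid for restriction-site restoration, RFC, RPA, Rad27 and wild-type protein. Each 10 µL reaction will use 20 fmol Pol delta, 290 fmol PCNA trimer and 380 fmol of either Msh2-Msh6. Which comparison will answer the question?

**Solution.** Polymerase and test protein share a limited partner, so one can lower the other's output simply by occupying it. PCNA matches the intermediate or droplet surface, with Msh2-Msh6 the probable rival. Reduced strand displacement could thus be mistaken for mispair recognition.

At this slight excess over PCNA, Msh2-Msh6 nearly abolishes displacement through its PCNA interaction, even if it cannot bind mispairs. Expect a slow, flap-bearing fragment without Msh2-Msh6 or nuclease, and almost nothing once either version is added. The informative step is recovery. Add 5 pmol Rad27 to each, and compare mature product with the matching nuclease-free lane. Wild type recovers, whereas a mispair-binding mutant fails. Keep Msh2-Msh6 in this comparison, because Rad27 without it can also produce normal-sized fragments.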